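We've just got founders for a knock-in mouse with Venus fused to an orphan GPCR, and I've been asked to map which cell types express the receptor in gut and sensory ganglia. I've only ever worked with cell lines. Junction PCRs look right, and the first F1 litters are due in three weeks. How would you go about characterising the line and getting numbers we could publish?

I'd validate the allele first, then map with anti-GFP staining backed by RNAscope, since most GPCRs are too scarce to see by native Venus fluorescence.

Founders are often mosaic, so sequence the whole insert and beyond both homology arms in F1s, and check copy number by ddPCR. Keep two founder lines if possible and backcross. Compare receptor mRNA with wild types, and later check homozygotes, which give more signal.

Use these three weeks to learn perfusion and dissection on wild types, and to shortlist cell types from published single-cell data. Perfuse with 4% paraformaldehyde, postfix for about two hours and sink in 30% sucrose. Cut dorsal root, trigeminal and nodose ganglia and gut Swiss rolls at 12 to 14 µm, adding myenteric whole mounts.

Start with chicken anti-GFP at 1:1000, using tyramide amplification if faint. Always stain wild-type littermates alongside, because gut autofluorescence is very convincing. Costain for NeuN, CGRP, IB4 and NF200 in ganglia, and HuC/D and chromogranin A in gut. Receptor RNAscope in wild types checks the pattern, and is your fallback if the fusion is undetectable or mainly axonal.

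For publication, use four to six adults including both sexes, counting several hundred nucleated cells per tissue blind, with thresholds set on wild types. Report overlap with each marker in both directions, with the mouse as your n.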